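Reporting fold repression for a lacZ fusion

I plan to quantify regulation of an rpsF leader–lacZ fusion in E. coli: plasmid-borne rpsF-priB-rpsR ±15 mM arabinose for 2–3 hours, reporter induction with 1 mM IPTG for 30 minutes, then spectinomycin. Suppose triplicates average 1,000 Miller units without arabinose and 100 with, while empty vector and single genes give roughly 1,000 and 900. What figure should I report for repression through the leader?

The arithmetic gives me 1,000 divided by 100, or tenfold, against about 1.1-fold for the controls. If that later proved to be the wrong figure for the leader, what could those controls have missed?

The clearest candidate is an effect peculiar to expressing the whole operon. S6 and S18 together might disturb ribosome assembly and reduce translation generally, which neither empty vector nor single genes would reveal. To explain this result, though, protein synthesis per unit of cell density would have to fall by nearly 90%. After two to three hours of induction, that would produce an obvious growth defect in the OD readings already needed for Miller units. A mild burden is plausible, but even a 20% general reduction would leave about eightfold repression. S6 and S18 normally form a heterodimer, and that complex recognises a motif in the rpsF leader resembling its ribosomal RNA site, so a requirement for both is just what I'd expect from specific regulation. Unless the induced cultures nearly stall, I find the global explanation unlikely.

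I also wonder about enzyme made before repression began, since β-galactosidase is stable. However, the regulators are induced first, growth dilutes earlier enzyme, and the IPTG pulse should supply most of the measured activity. Any remaining background would make tenfold a modest underestimate.

I'd report approximately tenfold repression, or a 90% reduction, defined as activity without arabinose divided by activity with it, and show the roughly 1.1-fold control values alongside. Normalising to those controls gives about ninefold, which is the same conclusion provided the calculation is stated. The figure describes this fusion under these overexpression conditions. A binding-site mutant of the leader would be the natural next step for mapping the effect, but I wouldn't hold back the number for it.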